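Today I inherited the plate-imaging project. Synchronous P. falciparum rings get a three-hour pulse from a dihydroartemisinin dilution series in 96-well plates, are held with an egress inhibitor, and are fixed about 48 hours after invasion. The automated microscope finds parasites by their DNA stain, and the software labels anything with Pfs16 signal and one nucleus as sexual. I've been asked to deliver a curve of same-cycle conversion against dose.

I should add a sister plate that runs to day 4 and build the curve from cells with definite gametocyte shapes. The microscope sees the same antigen I would see by eye, and after rings receive this drug, more of them can become Pfs16-positive without any detectable addition to the developing gametocytes. The nucleus filter may not save me, because a stalled asexual parasite can have one nucleus too. Clean vehicle wells cannot tell me what the signal means in treated ones.

I'll split each culture after washout, calling that day 0. One portion goes through the existing imaging routine. The other gets N-acetylglucosamine to prevent asexual multiplication. A third grows unblocked so I can measure survival, and I'll restrict the curve to doses that most parasites tolerate.

On day 1, before rupture, I need total parasitaemia for every dose and for vehicle. Borrowing the vehicle value would ignore losses caused by the drug.

On day 4, roughly 96 hours after invasion, I'll make Giemsa smears from the sister plate and count gametocytes per red cell. D-shaped and elongated cells qualify, while uncertain round ones do not. Each point on the curve is then 100 × day-4 gametocytaemia / day-1 parasitaemia. I'll plot gametocytaemia underneath so that a falling denominator is easy to spot.

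Could I miss real converts? Yes, if the drug slows or kills them. Later smears of treated and vehicle wells will address slowing, and I'll ask whether we have a gexp02 reporter line to help with early conversion followed by death.

The software's output gets its own panel, labelled Pfs16 positivity. There is little evidence on how widely these readouts diverge, so I'll compare their treated-to-vehicle ratios at each dose. Wherever the antibody alone shows an increase, I'll mark conversion as unconfirmed.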